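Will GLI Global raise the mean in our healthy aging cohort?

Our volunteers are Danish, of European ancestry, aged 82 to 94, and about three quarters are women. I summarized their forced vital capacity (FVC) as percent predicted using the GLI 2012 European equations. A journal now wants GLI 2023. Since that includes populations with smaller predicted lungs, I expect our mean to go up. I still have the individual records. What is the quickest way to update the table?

Best answer: Convert each record using old percent predicted × old prediction / new prediction, then average again, overall and by sex. Your mean will probably fall.

At average height, GLI 2023 expects more FVC than the European equation once women pass about 78 and men about 91, which covers most of your volunteers. Including other populations does not guarantee an intermediate prediction when the model is refitted. Group weights stayed fixed across ages while the mix became more European among the oldest, and this apparently flattened the fitted decline.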